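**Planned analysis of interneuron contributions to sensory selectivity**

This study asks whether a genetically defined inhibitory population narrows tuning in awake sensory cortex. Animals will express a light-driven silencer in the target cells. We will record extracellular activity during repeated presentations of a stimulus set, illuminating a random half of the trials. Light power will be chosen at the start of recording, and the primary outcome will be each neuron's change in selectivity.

Tuning comparisons will count as evidence about normal function only where the original cortical state survives. Randomization cannot ensure this. Near-complete interneuron silencing, even during setup, may extinguish evoked responses and produce irreversible burstiness that affects every subsequent trial.

We will first document sustained spontaneous activity and reference responses in unilluminated cortex. Short pulses without stimuli will then ascend from a low intensity, ending as soon as firing clearly rises. No brighter setting will be tested. Because equal brightness can yield unequal suppression, we will report the population increase, 100 × (on − off)/off, with a provisional target of 25–100%.

Reports on bright illumination conflict, and the risk of lasting change has not been quantified. The analyst must therefore compare light-off rate, burstiness, and response amplitude across three periods: before exposure, after power selection, and at completion.

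For stable recordings, selectivity will be compared after subtracting condition-specific baselines and zeroing negative responses. Null results following a persistent shift, or strong exposure without a prior baseline, will be considered unresolved. Gentle repetition in unexposed animals will precede any power increase.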